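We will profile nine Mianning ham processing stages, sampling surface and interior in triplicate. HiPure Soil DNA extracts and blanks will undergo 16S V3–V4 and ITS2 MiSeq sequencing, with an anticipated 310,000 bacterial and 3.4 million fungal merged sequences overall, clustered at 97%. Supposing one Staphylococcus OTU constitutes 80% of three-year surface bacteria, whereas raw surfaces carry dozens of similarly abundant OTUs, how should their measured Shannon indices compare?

I can estimate both indices from the abundances, using natural logarithms. A raw surface with 24 to 60 similarly abundant OTUs has a Shannon index near the logarithm of that number, or about 3.2 to 4.1. For the aged surface, the split between 80% and 20% contributes 0.50, and dividing the remainder evenly among other OTUs adds 0.2 times the logarithm of their number. Ten minor OTUs give about 1.0, and a hundred give about 1.4.

I do wonder whether the modest bacterial yield could blur this. Nine stages, two sites and three replicates make 54 samples, averaging roughly 5,700 bacterial sequences each. That still gives around a hundred or more reads for each common raw-surface OTU. Rare OTUs will be missed, but they carry little weight in this index. Even if every one of the roughly 1,150 non-dominant reads on the aged surface were a different OTU, its index would reach only about 1.9. The much larger fungal total is irrelevant because it is analysed separately.

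Could 97% clustering hide diversity? Several closely related Staphylococcus species can merge into one V3–V4 OTU. Yet even five equally abundant species would add only about 1.3 if resolved, which would probably still leave a gap. In any case, the question concerns the measured OTU index, and the 80% already includes that merging.

I therefore expect the three-year surface to have a clearly lower bacterial Shannon index, roughly 0.8 to 1.5, against about 3 to 4 for raw surfaces. If the software uses base-two logarithms, both values will be 1.44 times larger. The drop reflects much lower evenness and need not mean that fewer bacterial taxa are present.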